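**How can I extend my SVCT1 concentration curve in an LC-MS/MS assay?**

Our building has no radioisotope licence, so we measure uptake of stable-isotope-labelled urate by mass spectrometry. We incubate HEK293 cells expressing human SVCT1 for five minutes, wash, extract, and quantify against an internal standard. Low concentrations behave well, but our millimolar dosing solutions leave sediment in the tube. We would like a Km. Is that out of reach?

You can probably get an approximate one by dosing in Krebs–Ringer buffer containing 20 mM CAPS at pH 10, which will hold 1.5 mM urate. People tend to dismiss this because about half the urate is doubly charged and the conditions sound harsh. Yet over five minutes, SVCT1 takes up about as much urate as it does at pH 7.4. Your choice of detector doesn't alter that, so don't budget for a large signal loss.

Small differences haven't been ruled out, so validate with 10 µM labelled urate at both pH values. Match sodium, check cell integrity and linearity with time, and use identical washes and extraction. Divide pmol/mg/min by the medium concentration in µM to get clearance in µL/mg/min, then subtract the corresponding mock value.

If the clearance ratio is close to one with a reasonably narrow confidence interval, collect the alkaline curve and fit net rates to v = Vmax × S/(Km + S). If it isn't, settle for neutral clearance. State the pH with your constants, and expect wide uncertainty, since the human Km lies near your highest dose.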